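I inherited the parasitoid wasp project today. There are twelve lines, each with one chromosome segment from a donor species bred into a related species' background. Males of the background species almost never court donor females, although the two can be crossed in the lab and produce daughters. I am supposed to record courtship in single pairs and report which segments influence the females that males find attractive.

I could easily report "no effect" when a segment shifts preference but leaves donor females unacceptable. I'll therefore split each line between F1 hybrid females and background-species females, then calculate the fraction courting F1 females minus the fraction courting background females. I want positive differences that stand out among the lines. Carrying a segment might lower courtship generally, making segment-free males a misleading reference.

This idea rests on limited fly work. I'll first check that our F1 females carry the donor cue, are disfavored but sometimes courted, and are preferred by males carrying the whole donor chromosome.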